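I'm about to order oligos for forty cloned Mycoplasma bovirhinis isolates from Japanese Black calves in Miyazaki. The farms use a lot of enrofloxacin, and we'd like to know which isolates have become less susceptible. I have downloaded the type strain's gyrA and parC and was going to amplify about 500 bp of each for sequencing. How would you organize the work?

Order a third pair, for parC′. Most Japanese isolates have this divergent homolog, and roughly half of Ser80 mutants are altered only there, so your parC reaction would look reassuringly normal.

Pull its sequence from field-isolate genomes with tblastn, and end your primers on differences between the homologs flanking codons 67–87 (E. coli numbering). Run three separate reactions on all forty. Flag any isolate combining a GyrA Ser83 replacement with a Ser80 replacement in either homolog. The parC′ link is only correlational, so measure enrofloxacin inhibitory concentrations for some flagged and unflagged isolates.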